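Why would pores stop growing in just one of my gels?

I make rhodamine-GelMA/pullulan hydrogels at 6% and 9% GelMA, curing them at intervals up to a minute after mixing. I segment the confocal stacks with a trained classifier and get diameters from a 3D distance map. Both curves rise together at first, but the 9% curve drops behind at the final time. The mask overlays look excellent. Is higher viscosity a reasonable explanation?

Possibly, but first look for bright beads inside those late 9% pores. Matrix droplets can get caught during coarsening, sometimes in one formulation only. Your classifier rightly calls them matrix, and the distance map then stops at them. Even a tiny bead at the centre costs about half the diameter.

Duplicate all your masks, find matrix islands enclosed by pore using 3D connectivity, set them to pore, and rerun. If the gap closes, droplets caused it. This fix isn't well tested, so measure some pores by hand too, wall to wall, ignoring the beads.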